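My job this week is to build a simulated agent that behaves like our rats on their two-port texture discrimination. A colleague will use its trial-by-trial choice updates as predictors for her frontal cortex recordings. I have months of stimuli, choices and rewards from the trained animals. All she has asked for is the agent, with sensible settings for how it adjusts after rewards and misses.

Skilled rats rarely miss, so occasional stretches of going to one port regardless of texture can dominate their errors. If I calibrate on everything, the agent might repeat failed choices while attentive rats abandon them. Her neural predictor would then inherit the wrong sign.

The settings must therefore come from state-separated data. I'll give each rat a GLM-HMM, with hidden states that each have a texture slope and bias, and let held-out sessions pick among one to four states after repeated initialisations. Trials above 0.8 posterior in steep, accurate states count as engaged.

For engaged and disengaged trials separately, I'll fit choice against texture, session bias and seven original-sequence lags of signed wins and errors. The engaged weights will set the updates, and she'll get the state labels too. If those error weights are still positive and flat, or repetition builds with successive misses, I probably haven't removed the bias episodes.

Switching isn't established for this task. Before handing anything over, I'll simulate rats with changing states and no history effects, repeat the procedure, and see whether my weights stand outside that null.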